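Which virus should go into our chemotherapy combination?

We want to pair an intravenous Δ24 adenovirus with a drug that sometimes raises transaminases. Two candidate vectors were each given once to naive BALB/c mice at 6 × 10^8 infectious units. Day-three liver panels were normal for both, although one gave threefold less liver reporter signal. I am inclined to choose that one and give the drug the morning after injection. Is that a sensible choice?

Your data cannot yet support either the vector or the schedule. Capsids can kill Kupffer cells soon after injection, with an enzyme rise that has vanished by day three. Your drug could arrive in the middle of that episode. A threefold reporter difference does not tell you which vector is safer.

Repeat the virus-only comparison with a vehicle arm, drawing blood around 12 hours and again between 48 and 72 hours. Assay ALT, AST and LDH, and note each preparation's physical particle dose. Run one-way ANOVA for each draw, followed by Tukey's test. Favor the vector that does well at both, provided weights and clinical signs agree.

Carry both draws into the combination experiment, alongside single-agent arms. The later draw looks for a separate, sometimes severe injury associated with viral genes being expressed in the liver, so an early sample cannot replace it.

An early-only rise occurs with some Δ24 vectors in BALB/c mice, but findings vary between labs. Before fixing the drug schedule, map enzymes over 6–72 hours in the strain that will carry your tumors.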